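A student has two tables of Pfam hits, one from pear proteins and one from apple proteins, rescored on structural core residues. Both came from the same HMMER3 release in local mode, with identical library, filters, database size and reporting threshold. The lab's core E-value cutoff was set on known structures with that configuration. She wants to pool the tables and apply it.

A wrong hit enters a table by surviving the search's filters and reporting threshold. Rescoring then gives it a core E-value. The passing rate is therefore FPR(t) = reported negatives with core E ≤ t / all reported negatives, a curve that depends on the search procedure.

Mixing HMMER2 glocal with HMMER3 local produces two curves, with HMMER3 typically needing a cutoff hundreds of times stricter. Here, one configuration generated both tables and the calibration, so one curve applies. She should pool the tables and use the lab's cutoff as planned.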